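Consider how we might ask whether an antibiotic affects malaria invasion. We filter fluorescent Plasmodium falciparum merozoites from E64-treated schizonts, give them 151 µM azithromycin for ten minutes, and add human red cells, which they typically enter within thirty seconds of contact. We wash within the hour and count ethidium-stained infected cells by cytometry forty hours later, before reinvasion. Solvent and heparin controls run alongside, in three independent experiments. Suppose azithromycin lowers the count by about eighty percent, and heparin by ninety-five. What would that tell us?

Let's draw the timeline. Merozoites see drug for ten minutes, those that can invade do so quickly, and the new rings see it for under an hour. We then wait about forty hours. Our count therefore reflects both entry and growth to a stage that stains brightly, so we should ask whether parasites could have entered normally and then died or stalled.

Azithromycin's familiar action is on the apicoplast ribosome, but that causes delayed death in the following cycle, and we count before reinvasion. At tens of micromolar it can also kill within one cycle, and 151 µM is high enough to take that seriously. However, that killing is generally seen with many hours of exposure. To explain our result, a pulse of under an hour would have to eliminate four in five young rings, or stunt them below the ethidium gate. Washing should cut the external drug by roughly a hundredfold or more. Some of this weak base will linger in cells, but very young rings have barely developed the acidic digestive vacuole that would concentrate it. We might lose a few parasites this way, but eighty percent is unlikely.

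We also know that free merozoites lose invasiveness within minutes. The solvent control waits the same ten minutes, so that decay cancels in our comparison. Heparin's ninety-five percent reduction shows that nearly all our signal depends on fresh invasion, leaving little room for carried-over infected cells or background.

So we would read this as azithromycin rapidly inhibiting merozoite invasion, by about eighty percent at this concentration. It doesn't identify the target or the step of entry affected, and it doesn't imply the same effect at much lower clinical plasma levels. Giving the same pulse just after invasion would be a useful confirmation, and we would expect it to leave the count largely intact.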